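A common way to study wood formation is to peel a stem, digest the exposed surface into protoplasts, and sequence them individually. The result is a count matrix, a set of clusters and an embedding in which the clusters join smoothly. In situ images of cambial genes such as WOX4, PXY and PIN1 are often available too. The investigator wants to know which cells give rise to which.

The method follows from what reaches the tube. Peeling removes most cambial initials, yet some remaining cluster must still rank highest for cambial markers. Poplar ray parenchyma expresses these genes, so that cluster may be an endpoint. Rooting there reverses the ray lineage. Because rays cross young xylem, in situ signal near the cambium can appear to confirm the mistake.

Identity must therefore come from whole transcriptomes of anatomically known cells, before any direction is assigned. Laser-microdissect rays, vessels and fibers, and correlate every cluster with each reference. Count shared upregulated genes as well (adjusted P below 0.05, at least twofold), accepting identities where both measures agree.

With the endpoints fixed, trace their upregulated genes backward to clusters where meristem gene sets peak. Seek separate ray and fusiform origins, since similar intermediates can merge in the embedding. These paths remain hypotheses without lineage tracing.

The argument rests on poplar, and findings differ between laboratories. Test it in your material by checking whether the marker-rich cluster expresses photosynthesis genes, as rays should.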